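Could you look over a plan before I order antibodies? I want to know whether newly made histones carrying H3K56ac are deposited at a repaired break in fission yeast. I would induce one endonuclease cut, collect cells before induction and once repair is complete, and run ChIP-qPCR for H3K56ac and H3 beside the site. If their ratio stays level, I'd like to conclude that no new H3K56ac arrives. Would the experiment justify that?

A simple before-and-after ChIP cannot distinguish a mark that never arrived from one quickly erased. At a budding yeast HO break repaired by single-strand annealing, sirtuin deacetylation keeps H3K56ac per H3 from rising although histones return. Treat that as a risk to check in fission yeast. Run cultures with and without nicotinamide, starting from the budding yeast dose of 25 mM and confirming activity. Include an uncut locus, and sample closely throughout repair, since any rise may be brief. Judge reassembly by total H3, and run this comparison before claiming absence.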